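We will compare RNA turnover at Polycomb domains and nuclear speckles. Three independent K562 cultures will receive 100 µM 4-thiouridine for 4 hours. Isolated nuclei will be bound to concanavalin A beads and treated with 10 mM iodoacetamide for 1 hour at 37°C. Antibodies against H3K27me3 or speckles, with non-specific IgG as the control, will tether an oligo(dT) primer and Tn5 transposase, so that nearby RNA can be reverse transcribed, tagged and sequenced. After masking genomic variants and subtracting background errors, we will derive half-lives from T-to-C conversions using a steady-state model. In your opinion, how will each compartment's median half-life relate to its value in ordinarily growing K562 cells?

Each median should be close to its value in ordinarily growing K562 cells. Labelling happens in intact cultures, and the later alkylation and tethering simply read out the proportion of new RNA already in each compartment.

The label could undo this if it substantially changed transcription, decay or localisation during the pulse. At high doses or over long exposures, 4-thiouridine impairs ribosomal RNA processing, splicing and growth, and some nucleolar stress is possible at 100 µM. However, four hours is only about a fifth of a K562 doubling time, and roughly a few percent of uridines in new RNA are replaced. Oligo(dT) priming also focuses the measurement on polyadenylated transcripts. A few stress-responsive RNAs may shift, but moving a median appreciably would require changes across much of a compartment's RNA, which is unlikely with this exposure.

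The straightforward expectation holds. Both medians should approximate their unperturbed values, and the comparison between Polycomb domains and speckles should reflect normal growth.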